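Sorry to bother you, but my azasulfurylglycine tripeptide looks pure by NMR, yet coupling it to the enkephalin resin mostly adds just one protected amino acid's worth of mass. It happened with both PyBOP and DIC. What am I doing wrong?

It's probably not your technique. A tripeptide with a central azasulfurylglycine can break down on activation and transfer just its N-terminal protected amino acid to your resin. The likely culprit is the acidic NH on the sulfonyl-bound hydrazide nitrogen, though the mechanism isn't settled. Changing reagents or omitting base is unlikely to help, since even DIC alone can cyclize such blocks to a sulfahydantoin.

Check that the added mass matches that N-terminal residue, then run LCMS on the block. If free protected amino acid is there, repurify. This is less likely, but a minor impurity can outcompete a sluggish block used in excess. Otherwise, protect that nitrogen:

1. Make the tripeptide tert-butyl ester with N-terminal Alloc, which survives Fmoc removal.
2. Treat with Fmoc-OSu (1.2 equivalents) and sodium carbonate (1.4) in aqueous dioxane for an hour at 0 °C, then 18 hours at room temperature, and purify.
3. Free the acid with 1:1 TFA/dichloromethane for 1.5 hours.
4. Couple with 1.25 equivalents each of acid, DIC and HOBt in DMF for 18 hours.
5. Check a test cleavage by LCMS, since the deletion also gives a negative Kaiser test. Cap with acetic anhydride, then remove Fmoc with 20% piperidine in DMF, twice for 30 minutes.

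If you want a side chain there anyway, alkylate instead, typically with about 1.1 equivalents each of BTPP and alkyl bromide on the Alloc-protected ester before freeing the acid. As a fallback, I'd make the C-terminal segment in solution and form the sulfamide linkage last, which is practical for an enkephalin and avoids activating the block.

Try 10 mg of fresh peptide resin first, since the wrongly acylated chains can't be rescued.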